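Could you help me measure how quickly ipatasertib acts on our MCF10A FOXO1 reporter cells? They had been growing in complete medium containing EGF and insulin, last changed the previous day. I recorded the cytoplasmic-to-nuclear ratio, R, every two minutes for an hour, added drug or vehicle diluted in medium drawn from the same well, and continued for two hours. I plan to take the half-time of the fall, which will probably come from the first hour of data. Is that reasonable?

Yes, use those early frames. The first hour is troublesome when starved cells suddenly receive EGF plus insulin, because that triggers temporary reporter export that Akt inhibitors do not fully block. Your cells stayed in day-old complete medium, and the addition supplied no fresh growth factors. There is no stimulation transient to wait out.

1. Define each cell's starting level, R_start, as its median over the hour before dosing.
2. Define R_end as its median after the drug response has flattened.
3. For cells with a clear fall, find when R first crosses (R_start + R_end)/2, interpolating between frames. The time since dosing is the half-time.
4. Summarize by well, report how many cells showed no clear fall, and check that vehicle traces stay steady.

Mitosis also lowers R, so end dividing cells' traces about 75 minutes before that sharp drop, omitting cells left without enough data.

Describe the result as the reporter's response half-time, since it includes drug entry, dephosphorylation and nuclear import. Discarding the first hour would throw away the very decline you want to measure.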